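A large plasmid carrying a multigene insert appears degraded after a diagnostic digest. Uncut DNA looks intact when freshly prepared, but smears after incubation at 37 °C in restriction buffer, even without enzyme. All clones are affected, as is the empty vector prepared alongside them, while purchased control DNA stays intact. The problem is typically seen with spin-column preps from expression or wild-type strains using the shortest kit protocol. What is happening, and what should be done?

This is almost certainly carryover of endonuclease I, the product of endA. Wild-type E. coli and strains such as BL21(DE3), HB101 and Stbl3 make this nuclease, and some survives a short column protocol. It needs magnesium, so the DNA looks intact until it is warmed in restriction buffer. The smearing empty vector argues against an insert problem, and the intact purchased DNA clears the digest buffer and water.

The lasting fix is to transform freshly prepared plasmid into an endA mutant, such as DH10B or NEB Stable for a large construct, and prepare it from there. DNA that still looks intact will usually transform well, so there is no need to rebuild anything.

If the host must stay, include the optional nuclease-removal wash, which is 500 µL of Buffer PB before the ethanol wash in a QIAprep kit. Avoid overloading the column, and harvest after 12 to 16 hours. Existing preps can be rescued by phenol-chloroform extraction and ethanol precipitation, or by a guanidine-based cleanup column rated for the plasmid's size. Store the DNA in TE at −20 °C, bearing in mind that EDTA only protects it until excess magnesium is added. Material that has already smeared should be discarded.

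To confirm the cause, split one culture and prepare it with and without the extra wash, alongside a plasmid from an endA mutant. Incubate about 300 ng of each in restriction buffer without enzyme for an hour at 37 °C, then run them beside unincubated samples. The extra wash should reduce or abolish the smear, and the endA mutant prep should stay intact. If that also smears, suspect a contaminated kit solution, especially the elution buffer, and test it on the purchased DNA in restriction buffer or simply replace it.

Repeat the diagnostic digest on clean DNA before rejecting any clones, and use that same prep for sequencing, since the nuclease can spoil those reactions too.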